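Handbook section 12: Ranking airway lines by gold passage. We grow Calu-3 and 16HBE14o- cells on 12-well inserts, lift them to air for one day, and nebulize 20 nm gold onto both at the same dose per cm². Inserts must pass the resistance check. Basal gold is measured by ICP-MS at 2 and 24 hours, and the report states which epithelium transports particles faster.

A quick ranking may call an epithelium slow when it merely lies under more liquid. Each line builds its own surface layer, and depths can differ severalfold.

1. Set aside about ten spare inserts per line. At exposure time, pipette off their surface liquid and measure it without rinsing, since rinsing adds volume.
2. Calculate depth in µm as 10 × volume (µL) / area (cm²). Below about 10 µm, pipetting fails, so give an upper bound or use confocal imaging.
3. Add the depth of nebulized liquid. Starting concentration in µg/mL is 10 × dose (ng/cm²) / total depth (µm), which shows how unequal the exposures are.
4. After exposure, wash the undersides and change plates, because aerosol can bypass the cells.
5. At both times, assay two apical rinses, cells and basal medium as three separate fractions. Prolonged apical retention under the deeper layer, followed by catching up, points toward the liquid.
6. Equalize depths, recheck resistance and repeat before ranking, because the effect of depth is plausible but unproven.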